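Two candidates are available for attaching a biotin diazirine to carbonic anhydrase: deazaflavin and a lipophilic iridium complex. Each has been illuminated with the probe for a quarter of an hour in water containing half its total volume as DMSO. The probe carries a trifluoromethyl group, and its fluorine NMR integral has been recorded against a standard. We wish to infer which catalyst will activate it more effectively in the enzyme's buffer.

Begin with the signal. The probe-to-standard integral ratio R is proportional to the remaining diazirine. If R₀ is the ratio in a dark control, percentage conversion is 100 × (1 − R/R₀).

In a simple model, diazirine D disappears at a rate kCD, where C is the concentration of intact catalyst. Let the catalyst decay as C = C₀ exp(−bt). Integration gives

−ln(R/R₀) = (kC₀/b) × [1 − exp(−bt)].

Conversion thus depends on the decay constant b as well as the activity k. Sharing a solvent seems fair, but it can change b for one candidate far more than for another. Excited deazaflavin oxidises DMSO to dimethyl sulfone, accelerating its own decay. Abundant DMSO therefore lowers its conversion for a reason largely absent from the enzyme's buffer. The procedure follows from this.

1. To keep b small, restrict DMSO to stock carryover. Into 980 µL of phosphate-buffered saline (pH 7.4), pipette 10 µL of 10 mM probe and then 10 µL of 1 mM deazaflavin, giving 2% DMSO.
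2. Because C₀ counts only dissolved catalyst, retain 1:1 DMSO/water for the lipophilic complex. Ideally, cross both catalysts with both solvents and favour the buffer results. A single-solvent comparison needs water-soluble iridium in buffer.
3. Because oxygen intercepts the triplet, seal and purge with argon for 10 minutes.
4. Because conversion saturates, use 450 nm exposures of 1, 2, 5 and 15 minutes.
5. Obtain R by adding 100 µM 4-(trifluoromethyl)benzoic acid and integrating the diazirine near −64.2 ppm against the standard near −61.4 ppm.
6. The model predicts an early plateau when b is large. Test any plateau by looking for lost catalyst absorbance and a sulfone proton signal near 3.1 ppm.
7. Because the equation says nothing about attachment to protein, finish by labelling the enzyme in aerated buffer.

The dependence of b on DMSO content is poorly characterised, so measure in buffer instead of applying a correction factor.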